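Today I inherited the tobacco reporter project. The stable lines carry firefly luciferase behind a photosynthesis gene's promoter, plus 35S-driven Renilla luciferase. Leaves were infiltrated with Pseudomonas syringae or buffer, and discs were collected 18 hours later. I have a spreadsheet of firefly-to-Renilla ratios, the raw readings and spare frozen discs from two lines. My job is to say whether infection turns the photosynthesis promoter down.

Those ratios only answer the question if Renilla stayed put. In infiltrated leaves, 35S output can move either way or not at all within a day. Reports vary between labs for no established reason, so I need to check these plants. Rising Renilla would mimic repression, while falling Renilla could conceal it.

I will measure each reporter's transcript and protein separately in the spare discs, against references I first show to be unaffected by infection. For each line, I will divide infected Renilla by 18-hour buffer Renilla. A value clearly different from one disqualifies it as my denominator. If both reporters fall, I cannot assume that the effect is specific to our promoter.

The repeat needs an untreated baseline, wild type and matched mocks at every reading. Sampling earlier is no guaranteed escape, since the onset is unknown.

If we later overexpress a regulator of this promoter, I will divide its total level in infected transgenics by that in infected wild type at each reading, because native induction could cancel the transcript excess.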